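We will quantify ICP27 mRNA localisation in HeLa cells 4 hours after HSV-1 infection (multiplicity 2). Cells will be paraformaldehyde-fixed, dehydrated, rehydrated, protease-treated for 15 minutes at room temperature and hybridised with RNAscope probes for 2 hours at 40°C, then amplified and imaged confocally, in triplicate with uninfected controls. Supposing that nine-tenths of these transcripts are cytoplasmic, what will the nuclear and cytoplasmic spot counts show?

With a DNA virus, the first thing I'd consider is whether the probes could bind viral genomes and add nuclear spots, which uninfected controls would not reveal. Your protocol has no DNA denaturation step, though, and protease treatment followed by hybridisation at 40°C should leave duplex DNA largely inaccessible. Replication can expose single-stranded stretches, but at 4 hours and a multiplicity of 2 it is only getting started, whereas ICP27 is an abundant immediate-early transcript. To move the nuclear share from 10 to 20 percent, you would need about 12 DNA spots for every 100 RNA spots. That is unlikely here, and an RNase-treated infected well would check it.

The other consideration is counting. Strongly expressing cells may have merged cytoplasmic spots, while several nascent transcripts at a viral genome may appear as one bright nuclear focus. Cytoplasm above or below the nucleus can also be misassigned in a projection. These effects could shift the estimate by several percentage points, but you would have to lose nearly nine in ten cytoplasmic spots to make the compartments look equal. Unsaturated confocal stacks, segmented in three dimensions, should keep the error modest, with integrated intensity helping in crowded cells.

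You should therefore see predominantly cytoplasmic spots, at roughly nine for every nuclear spot, reflecting the true distribution reasonably well. A cell with 200 resolved spots would have about 180 in the cytoplasm and 20 in the nucleus, possibly including a few brighter transcription sites. Totals will vary considerably between cells, and roughly 14 percent should be uninfected if the effective multiplicity is 2, so calculate the fraction among positive cells. Your uninfected controls should be essentially blank.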